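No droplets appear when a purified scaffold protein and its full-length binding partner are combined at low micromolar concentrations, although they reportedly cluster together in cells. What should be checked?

Check first whether either protein is autoinhibited, since cells may expose binding sites through phosphorylation, lipids or force. Test binding by pull-down at the same concentrations. If an activated mutant or truncation binds and the full-length protein does not, use that construct or add the activator.

If they already bind, vary each from about 1 to 30 µM at 50 to 150 mM salt, with and without 2 to 5% PEG. Include single-protein controls, and image on passivated glass after 30 minutes. A gel and size exclusion will reveal degradation or aggregation, and solubility tags should be cleaved.

If droplets still fail to appear, try anchoring one protein to a supported bilayer or adding a multivalent third partner. Clustering in cells does not necessarily mean the pair can phase separate.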